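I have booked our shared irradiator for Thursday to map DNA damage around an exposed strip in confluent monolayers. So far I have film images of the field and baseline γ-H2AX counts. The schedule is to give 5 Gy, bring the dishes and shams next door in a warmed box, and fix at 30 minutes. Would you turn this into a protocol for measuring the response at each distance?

Bystander signals appear to be rebuilt from cell to cell, sustained by messengers collecting over the monolayer. Even in a warm box, carrying likely dilutes these more than it delivers them, and can reduce distant damage. Shams cannot compensate, having no induced signal.

On Thursday, bring the heating and fixative to the irradiator and leave dishes undisturbed until fixation. If some must travel, keep a stationary set too, with separate shams and equal timing. Calculate stationary minus transported sham-corrected percentages across a prespecified band. Support for this effect is slim, so let that difference establish its size.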